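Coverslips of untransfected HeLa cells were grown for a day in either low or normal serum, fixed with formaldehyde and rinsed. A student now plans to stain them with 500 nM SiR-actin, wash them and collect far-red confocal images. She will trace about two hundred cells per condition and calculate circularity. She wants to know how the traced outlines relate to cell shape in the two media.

A traced outline reflects the cell's shape plus any change caused by labelling. SiR-actin can cause such changes in living HeLa cells, where it stabilises filaments and provokes blebs and aggregates, especially with verapamil. These cells were fixed before meeting the dye, so they cannot remodel their actin or bleb in response. The labelling contribution therefore drops out. Go ahead with 500 nM SiR-actin, which is bright and survives washing. Image both conditions with identical settings, calculate 4π × area / perimeter² for each cell, and compare the groups as planned.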